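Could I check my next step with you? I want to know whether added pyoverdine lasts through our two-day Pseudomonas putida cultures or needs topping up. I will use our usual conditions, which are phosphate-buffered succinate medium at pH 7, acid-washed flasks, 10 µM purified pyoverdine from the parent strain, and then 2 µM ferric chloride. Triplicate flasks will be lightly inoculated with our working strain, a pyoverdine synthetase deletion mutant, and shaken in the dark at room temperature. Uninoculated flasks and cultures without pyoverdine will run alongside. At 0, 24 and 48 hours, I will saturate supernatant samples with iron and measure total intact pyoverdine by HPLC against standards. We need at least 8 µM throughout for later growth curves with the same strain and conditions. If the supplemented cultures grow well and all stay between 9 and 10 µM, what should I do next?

The useful thing about your assay is that it counts intact pyoverdine whether or not it was carrying iron in the flask. Iron binding quenches pyoverdine fluorescence and changes its absorbance, so a direct optical reading could drift as the cells took up iron. Saturating the samples puts it all in one form, and HPLC against standards should separate it from breakdown products and other material in the medium.

Could something be replacing pyoverdine as it disappears? Your strain has a synthetase deletion, so it cannot make more or simply revert, and the unsupplemented cultures would expose a producer in the inoculum or a metabolite eluting in the same place. Evaporation could concentrate what remains, but it would take a loss of more than a tenth of the volume to make a sample that should be below 8 µM read 9. That is unlikely in two days at room temperature, and your requirement concerns the actual concentration anyway.

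A dip between sampling times also seems unlikely. With no synthesis, destroyed pyoverdine cannot come back, so a hidden dip would require the cells to hold a substantial share and then release it before the next sample. They do import the iron complex, but they remove the iron in the periplasm and recycle the siderophore, which fits a steady concentration outside. Good growth means it has survived exposure to an active culture, so you would not be relying on stability in nearly sterile medium. Some will be iron-bound, up to about 2 µM, but your 8 µM requirement, as you have framed the test, is for the total.

Since the later curves use the same strain and conditions, there is little to extrapolate. If every replicate stays between 9 and 10 µM, I would be confident that one addition is enough for 48 hours, and topping up would only add handling and change the exposure partway through. Go on to the growth curves with 10 µM at the start and no top-up.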